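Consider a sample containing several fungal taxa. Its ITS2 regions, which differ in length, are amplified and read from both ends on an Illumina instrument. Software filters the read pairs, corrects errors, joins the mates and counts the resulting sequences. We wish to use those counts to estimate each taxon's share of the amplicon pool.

Let taxon i have share p_i, and let its pairs survive processing with probability s_i. Its expected observed share is approximately p_i s_i / Σ(p_j s_j). Proportions are therefore preserved only when survival is equal.

Survival first requires each read's expected errors, Σ10^(−Q/10), to be at most 2. A tail of 100 bases at Q10 alone contributes 10. If one taxon's quality collapses mid-read, its s_i approaches zero and it vanishes, even when p_i is large. Relaxing the threshold merely passes those errors to merging, which requires agreement between mates.

The tail must therefore be removed before filtering. Since its onset varies, the cut must follow local quality. After primer and read-through removal, paired-end Trimmomatic with SLIDINGWINDOW:5:20 does this. Then run DADA2 with truncLen=0, learning errors from the trimmed, filtered pairs.

Merging also imposes a limit: retained lengths F and R must satisfy F + R ≥ L + 12 for amplicon length L. Long amplicons may thus need lighter trimming. The window values are a working choice with limited testing, so verify recovery using a mock of expected taxa.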